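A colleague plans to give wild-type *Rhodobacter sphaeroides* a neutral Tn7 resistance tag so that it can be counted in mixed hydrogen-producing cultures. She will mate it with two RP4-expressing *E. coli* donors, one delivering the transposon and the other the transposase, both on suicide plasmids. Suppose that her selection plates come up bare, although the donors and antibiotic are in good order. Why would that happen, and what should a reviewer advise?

This mating can indeed yield nothing in wild-type *R. sphaeroides*, yet Tn7 works there. Adding a conjugal helper recovers integrants, even though both donors already have transfer machinery. The reason has not been worked out. Transient transposase expression might be too weak, or too few cells might receive both plasmids, and a rescue would prove neither.

She should include an *E. coli* helper carrying pEVS104 in her first mating. If colonies stay rare, she should pre-express tnsABCD in the recipient from replicating pTNS++, which substantially improves on triparental recovery, then deliver the transposon and cure the plasmid.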